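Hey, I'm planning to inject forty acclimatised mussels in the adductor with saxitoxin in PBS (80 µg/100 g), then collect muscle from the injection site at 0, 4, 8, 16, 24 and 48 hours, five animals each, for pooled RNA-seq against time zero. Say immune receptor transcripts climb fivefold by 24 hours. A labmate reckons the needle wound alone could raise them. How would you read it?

Your 24-hour tissue differs from the baseline in several ways besides saxitoxin. It has been punctured, distended with PBS and left for a day to respond, and the animal has been handled. Even if the time-zero mussels are injected too, the injury does not cancel, because they are sampled before a transcriptional response can develop.

For the wound to explain your result, it would have to raise these transcripts about fivefold locally, and that is quite plausible. Mussel haemocytes gather at damaged tissue and express many immune receptors, while resting adductor is mostly muscle with comparatively little of that RNA. An influx of haemocytes could therefore produce a severalfold rise without any cell changing its expression, and activation by damage or bacteria carried in on the needle would add to it. Sampling the injection site puts you exactly where this effect is strongest, and a day is ample time.

The vehicle is a second difference. Ordinary PBS has roughly a third of the osmolality of full seawater, so it gives marine mussel tissue a local osmotic shock. A small volume should equilibrate quickly, making this probably less important than the wound, but it has the same start time and cannot be separated from the toxin either.

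I think your labmate is right. I would read the rise as a local response to injection, quite possibly mostly injury and haemocyte recruitment, with the toxin's contribution unknown. Add PBS-only animals at each time point, matching needle, volume, handling and any solvent from the toxin stock, and test toxin against PBS at the same time. Your schedule uses thirty mussels, so the ten spare could provide controls at 8 and 24 hours, although concentrating on fewer times would be better. Sequence animals individually or in several independent pools, and check haemocyte markers. Only an excess over the matched controls can be credited to saxitoxin.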